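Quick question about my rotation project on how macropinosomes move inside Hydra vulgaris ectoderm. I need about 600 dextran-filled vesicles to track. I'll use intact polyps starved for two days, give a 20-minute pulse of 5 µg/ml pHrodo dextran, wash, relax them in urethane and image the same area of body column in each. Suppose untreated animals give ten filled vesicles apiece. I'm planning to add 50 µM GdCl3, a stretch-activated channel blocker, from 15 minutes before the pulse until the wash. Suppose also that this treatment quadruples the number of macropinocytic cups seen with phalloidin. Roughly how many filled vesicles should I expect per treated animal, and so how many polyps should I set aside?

The tempting calculation is four times ten, giving forty vesicles per animal and fifteen polyps. But your two numbers measure different things. Phalloidin shows how many cups are open at one instant, which depends on both how often they form and how long they last. Filled vesicles count the cups that closed during the pulse and then became acidic enough to light up pHrodo.

You could therefore get four times as many cups because four times as many start, or because each takes four times as long to finish. The first would give about forty vesicles, the second about ten, and cups that abort could give fewer. Blocking stretch-activated channels could plausibly release a brake on cup formation. However, gadolinium also blocks other calcium entry and binds membrane lipids, and it is present throughout the period when your cups must close. Your cup count cannot distinguish these effects.

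The rest of the comparison looks fair. Both groups share the same starvation, pulse, urethane and imaged region. Urethane arrives after loading, so it should not alter how much was taken up. Both counts will miss vesicles that have not yet acidified, but your baseline of ten already includes that loss. The fifteen-minute pretreatment adds no labelled vesicles from cups that finish before the dextran arrives.

That leaves ten as the only yield you have actually tied to filled vesicles. Treatment may well improve on it, but nothing here supplies the multiplier, and spare polyps are cheap compared with coming up short after a two-day starvation.

Budget on roughly ten filled vesicles per treated animal and set aside 60 polyps, stopping once you have 600 tracks. I have low confidence in the exact yield, and it may be higher, but the risk that extra cups are slow or fail to close makes forty unsafe to plan around.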